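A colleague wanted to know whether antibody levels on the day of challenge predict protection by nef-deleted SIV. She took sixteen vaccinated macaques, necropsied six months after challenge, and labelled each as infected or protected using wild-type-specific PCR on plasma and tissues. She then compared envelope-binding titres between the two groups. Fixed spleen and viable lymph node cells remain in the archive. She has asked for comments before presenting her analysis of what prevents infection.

The outcome labels need checking before the titres can be interpreted. Her "protected" group may include animals that became infected and then suppressed the virus below PCR detection. An antibody associated with control could then be mistaken for one that prevents infection.

She should search for evidence of wild-type Nef, provided the vaccine's deletion remains intact. That means stimulating mesenteric node cells with Nef peptides unique to the challenge virus, staining for intracellular cytokines, and subtracting medium-only values. She should also have spleen stained for wild-type Nef and scored blind. Every animal needs both tests, because T cell memory may remain after antigen disappears.

She can then replot the titres in three groups: overt superinfection, probable controlled or cleared infection, and no evidence of infection. The middle group contains aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid. Incompletely tested negatives remain indeterminate.

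The accuracy of these assays has not been established. She should run vaccinated, unchallenged controls and show whether her conclusion changes when the middle group is counted as infected or left out.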